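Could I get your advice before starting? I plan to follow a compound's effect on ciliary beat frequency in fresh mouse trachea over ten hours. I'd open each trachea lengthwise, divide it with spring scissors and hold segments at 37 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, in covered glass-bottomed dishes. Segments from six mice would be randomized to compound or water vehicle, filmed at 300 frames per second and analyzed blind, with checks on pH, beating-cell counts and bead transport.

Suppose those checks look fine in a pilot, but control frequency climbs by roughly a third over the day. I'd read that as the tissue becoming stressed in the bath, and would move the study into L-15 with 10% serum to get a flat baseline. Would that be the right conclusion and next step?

A rising frequency could mean that the tissue is leaving its normal state or returning to it. Just before the first recording, the epithelium has lost its blood supply, cooled, been cut and been submerged. Handling can discharge mucus that loads the cilia, and injured cells may beat sluggishly. Over the following hours, the tissue can repair, clear debris and adjust to the bath. The earliest reading may therefore be the most disturbed, making recovery look like upward drift.

Stress remains possible because the solution lacks calcium, magnesium and a buffer. However, calcium depletion would be expected eventually to slow beating, loosen junctions and shed cells, whereas beating-cell counts and bead transport are preserved. The pH checks argue against a buffering problem, and glucose supplies fuel. ATP released by cutting can accelerate cilia, but that should cause an early peak that fades. Covers limit evaporation, and rewarming should take minutes in dishes held at 37 °C, so neither readily explains a climb lasting all day. Filming at 300 frames per second is ample.

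Moving to L-15 with serum would not necessarily flatten the baseline, since the tissue would undergo the same dissection and recovery. Serum could also stimulate beating or secretion and bind the compound, lowering its free concentration. Even a flat trace might reflect sustained stimulation or a decline masking recovery. Meanwhile, randomized vehicle segments from the same mice already allow the compound's effect to be separated from a shared trend.

The stress reading is therefore unsupported, and switching media risks adding confounders without removing the drift. That judgment is fairly secure, although recovery is only a plausible explanation. Keep the present bath, with one precaution: compare treated segments with vehicle segments from the same mouse at the same time after dissection, instead of relying on change from the first reading. Any effect would then describe the compound's action on explants adjusting to this saline.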